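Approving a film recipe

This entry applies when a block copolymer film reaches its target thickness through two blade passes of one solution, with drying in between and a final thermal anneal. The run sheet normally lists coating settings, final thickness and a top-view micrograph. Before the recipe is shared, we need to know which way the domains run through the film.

Do not assign orientation from final thickness alone. Each coat apparently microphase-separates before it mixes with its neighbor, and prolonged heating may preserve the result.

1. Measure thickness after both passes. If the coats roughly add, the first has largely survived and can order separately.
2. Anneal and image a film one coat thick. This is the key reference, because it approximates what each layer does early on.
3. Write down how those layers should join. Vertical cylinders may register and fuse, but a buried boundary is a different kind of interface, and layering can also favor horizontal cylinders.
4. Prepare single coats matching the stack's total thickness. These separate the effect of layering from that of thickness.
5. Quench both types below the glass transition after approximately 5, 60, 300 and 1200 seconds. Fading differences are transient, while enduring ones point to trapping.
6. Compare orientation in cross-section. Top views conceal buried domains, and a seamless film may still owe its structure to layering.

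Support is qualitative and covers PS-b-PMMA in up to two layers, about 75–200 nm in total, on neutral substrates. Repeat these checks for every new system.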